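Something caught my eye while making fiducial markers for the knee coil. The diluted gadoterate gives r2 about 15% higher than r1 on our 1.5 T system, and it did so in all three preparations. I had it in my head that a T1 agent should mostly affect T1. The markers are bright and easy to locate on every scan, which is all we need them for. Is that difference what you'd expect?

Yes, that's just what you'd expect. Gadoterate in water at 1.5 T has an r1 of roughly 3 to 4 mM⁻¹ s⁻¹, with r2 typically 10 to 25% higher. The magnetic fluctuations that drive T1 relaxation also drive T2 relaxation, and T2 gets an extra contribution from slow ones, so r2 is always at least as large as r1.

The name "T1 agent" comes from its effect in tissue, where the starting rates are very different. Take a tissue with a T1 of 1000 ms and a T2 of 80 ms, and add 0.25 mM of agent:

1. R1 rises from 1 to about 1.9 s⁻¹, so T1 nearly halves.
2. R2 rises from 12.5 to about 13.5 s⁻¹, so T2 falls by only about 7%.

Your markers are bright because their T1 is short, while their T2 is still long enough to leave plenty of signal at the echo. T2 would only win if you made them much more concentrated or used a very long TE, which is why neat gadoterate can look dark.

There's nothing to change. Write down the dilution for the next batch and keep the markers well sealed, since evaporation and air bubbles are what usually spoil them.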